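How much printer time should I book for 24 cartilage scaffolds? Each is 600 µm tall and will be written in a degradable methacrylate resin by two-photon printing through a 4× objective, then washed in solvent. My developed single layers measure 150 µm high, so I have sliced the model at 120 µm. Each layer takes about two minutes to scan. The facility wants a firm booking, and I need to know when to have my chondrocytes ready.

**Best answer:** Book a calibration session first, because you may need about five times as many layers. A lone layer's height can greatly overstate how far apart layers will hold together, possibly because only their cores cure firmly. At 120 µm, your scaffolds could emerge from the solvent stunted or warped, or disappear.

Print 100 × 100 µm blocks of scaffold height at spacings from 10 to 120 µm in 10 µm steps. Use several powers and speeds that single layers survive, with your production line spacing and substrate treatment. Develop normally, image from the side, and take the widest spacing that reliably gives intact blocks near design height.

Then calculate scanning time as 24 × (600 µm / spacing) × time per layer. If the answer were 20 µm, that would be about 24 hours instead of four, plus overhead. Recover time by scanning faster while blocks still survive. Extra power or slower scanning is unlikely to make wide spacing work.

The fivefold figure rests on one resin and objective, so schedule the cells from your own blocks.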